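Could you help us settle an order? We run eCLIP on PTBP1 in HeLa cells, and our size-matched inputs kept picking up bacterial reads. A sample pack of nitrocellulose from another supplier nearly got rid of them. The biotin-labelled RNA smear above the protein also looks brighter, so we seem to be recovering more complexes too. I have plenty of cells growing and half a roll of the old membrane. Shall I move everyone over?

Most people would pick the membrane with the cleaner inputs and brighter smear. But nitrocellulose can also hold sample RNA that was never crosslinked, and a product carrying less RNA of its own may hold more of yours. Expect roughly a tenth of the signal to be background, occasionally a fifth or more. Few products have been examined, so measure yours.

Immunoprecipitate from equal amounts of irradiated and unirradiated cells, ligate biotinylated cytidine, and split each sample across both membranes. Measure the region you would excise at one unsaturated exposure and subtract local background. Divide the irradiated signal by the unirradiated signal. The reciprocal estimates the UV-independent share.

As a rough guide, investigate ratios below five. If the unirradiated signal drops on the other product, suspect the membrane. If both lanes are weak, check crosslinking and recovery.

Before rejecting either product, make libraries on both. Compare fold-enrichment over input, significant peaks, and abundant and repetitive RNA families. Visible background usually changes enrichment little, so if the membranes agree about as well as replicates do, go ahead and switch.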